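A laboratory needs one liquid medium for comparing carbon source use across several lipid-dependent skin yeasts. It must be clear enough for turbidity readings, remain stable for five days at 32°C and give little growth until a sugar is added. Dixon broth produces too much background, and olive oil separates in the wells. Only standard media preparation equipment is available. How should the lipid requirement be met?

Supply a small, fixed amount of free fatty acid dissolved in the non-ester detergent Tergitol NP-40 (not Nonidet P-40). A reasonable starting point is 0.1 mM palmitic acid plus 0.1 mM oleic acid in 1% Tergitol. The micelles are optically clear, resist the yeasts' lipases and support no growth alone, while the fatty acids provide membrane material but little fuel. Do not substitute Brij 58. Although it suits Saccharomyces, M. furfur and M. pachydermatis fail to grow on these fatty acids in it, so every sugar could appear negative.

For the base, use yeast nitrogen base with ammonium sulfate, buffered to pH 6 with 50 mM MES. This removes the malt extract, peptone and glycerol that contribute to the background in Dixon broth. Dissolve the fatty acids directly in 10% Tergitol at about 65 to 70°C to make a tenfold concentrate, which avoids introducing ethanol as a carbon source. Filter sterilise it while warm, store it in the dark and rewarm it before diluting it into the base. Add the test sugars at 1%.

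Tergitol may not suit the whole panel, so first run a pilot with every species at total fatty acid concentrations from 0.05 to 1 mM, with and without glucose. Choose the lowest concentration that gives a clear difference across the panel. Include glycerol as a second positive control, since some Malassezia respond weakly to sugars, and keep uninoculated wells for the full five days to confirm clarity.

Growth without sugar most likely reflects stored or carried-over lipid, so wash the inoculum and precondition it for a day in sugar-free medium before reducing the lipid further. If a species fails to grow, add Tergitol to its usual medium to test for inhibition. If that culture grows normally, try supplementing the defined medium with about 0.05% casamino acids and recheck the background.

Where Tergitol is inhibitory or growth still fails, fatty acids bound to fatty acid-free BSA are gentler, though dearer. A mixture of Tweens 60 and 80 at 0.05 to 0.1% is simpler, but can be consumed and may turn cloudy as it is hydrolysed. With any version, humidify the plates and fill the outer wells with water to limit evaporation.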